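Dear student,

At 3.56 ppm in a magnetic resonance spectrum sits a peak that brain researchers call myo-inositol. In mouse lumbar spinal cord it is probably mostly glycine, which resonates almost at the same place. Keep the brain's label, and a rise gets blamed on the wrong metabolite.

Drug formulators can likewise call a precipitate amorphous because one Raman band matches the melted drug, although an unfamiliar crystal form can put its band there too. In both cases two substances share an address, and the familiar one receives all the mail. Now to your project.

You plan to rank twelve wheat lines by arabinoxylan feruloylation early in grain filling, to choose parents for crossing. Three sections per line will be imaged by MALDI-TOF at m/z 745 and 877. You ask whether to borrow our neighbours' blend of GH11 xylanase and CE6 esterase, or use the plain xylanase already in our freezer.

Your ranking also trusts a position to identify a substance, so it will include whatever else lands there. Your glycine is acetylated arabinoxylan, abundant in young wheat. With plain xylanase, its fragments at 743 and 875 cast M+2 isotopes over the much weaker feruloylated peaks. Your winning line could simply be the most acetylated.

The spectroscopists can turn to other parts of their spectra, whereas you can remove the intruder outright. Take the blend, whose acetylxylan esterase strips the acetyl groups and uncovers the feruloylated fragments. Verify on a standard that it leaves ferulate attached, then digest every line for three hours at 40 °C in saturated humidity. Once 743 and 875 have vanished, rank the lines by their ratios of feruloylated to nonferuloylated signal.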